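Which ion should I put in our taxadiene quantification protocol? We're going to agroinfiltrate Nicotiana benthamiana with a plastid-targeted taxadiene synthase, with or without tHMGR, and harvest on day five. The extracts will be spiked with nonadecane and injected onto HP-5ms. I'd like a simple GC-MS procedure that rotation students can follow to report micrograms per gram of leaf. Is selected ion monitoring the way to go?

Most people would monitor m/z 122 and confirm with 272. Here that overestimates yield, because tHMGR raises a leaf compound with both ions, plus 257 and 107, that elutes only about 0.1 minute before taxadiene. Nonadecane cannot correct for it.

Have your students run synthase alone, tHMGR alone and the combination, scanning m/z 30–300. Ions at 218, 203, 175 and 147 reveal the intruder. If it is there, start by adjusting the oven program or changing columns, testing on a mixture of the two single-gene extracts. Make separated peaks a requirement for reporting any yield.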